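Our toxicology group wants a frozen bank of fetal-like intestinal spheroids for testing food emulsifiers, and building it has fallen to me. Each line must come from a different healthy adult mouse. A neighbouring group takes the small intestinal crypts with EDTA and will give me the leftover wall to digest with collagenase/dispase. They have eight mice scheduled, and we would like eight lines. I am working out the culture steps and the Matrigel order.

Eight lines from eight mice leaves no room for poor establishment. If I stir these digests into gel as our neighbours do with crypts, I should expect only about a third to take. The cells do far better when they attach to a surface before being covered, so I must order enough for two layers.

In 24-well plates, I will set 150–200 µL Matrigel per well, then add washed cells in about 250 µL liquid EGF/Noggin/R-spondin (ENR) medium. They get one hour at 37°C in 5% CO2. Only then will I gently draw off the liquid and add 100–150 µL gel. Once that sets, they receive 500 µL ENR with 10 µM Y-27632, changing to basal medium after 48 hours.

Cysts should appear around day six, and expansion can use ordinary domes. Before freezing anything, I will confirm growth without mesenchyme or added factors. Since the yield advantage rests on one laboratory's experience, I will also plate part of the first digest directly as a check.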